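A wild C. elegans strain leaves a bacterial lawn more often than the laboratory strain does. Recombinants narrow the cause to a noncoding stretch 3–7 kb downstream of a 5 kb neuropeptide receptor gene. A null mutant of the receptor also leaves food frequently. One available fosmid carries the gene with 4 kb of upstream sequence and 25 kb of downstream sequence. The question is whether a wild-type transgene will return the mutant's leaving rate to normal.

A hasty experiment would inject that fosmid and, if it failed, dismiss what may be the correct gene. The error follows from how a map is made.

A cross detects a sequence only when the parents differ there in a way that changes the trait. Rescue requires every sequence needed for adequate expression, including those identical in both parents. Every recombinant carried those shared elements, so the cross says nothing about their positions. A downstream interval therefore sets no limit on the DNA required either downstream or upstream.

With both boundaries unknown, allow a generous margin on each side:

Span = upstream flank + gene length + downstream flank.

Flanks of 25–40 kb around this gene give 55–85 kb. A fosmid holds only about 35–40 kb, but overlapping fosmids can recombine within an array. The procedure follows.

1. Verify the gene through independent alleles and complementation, so that its candidacy does not depend on the transgene.
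2. Tile the whole span with two or three overlapping fosmids, including all of any neighbor containing the interval. Make this your first injection, using about 10 ng/µL per clone plus a fluorescent marker.
3. To learn whether the combination is necessary, also inject each clone singly and a compact construct. Because markers can shift behavior, make marker-only lines.
4. Because arrays vary, test three or more independent lines per mixture in three or more assays each. Judge lawn leaving separately from other phenotypes, and infer no site of action from reporters that leave it uncorrected.
5. If only the combination works, trim each end, and disrupt the receptor gene in the full span to exclude rescue by a neighbor.
6. If everything fails, go wider or try complex genomic carrier DNA.

The margins themselves cannot be derived. They come from a single locus, may exceed what is needed, and might work by preventing silencing. Your trimming series tests whether each flank matters.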